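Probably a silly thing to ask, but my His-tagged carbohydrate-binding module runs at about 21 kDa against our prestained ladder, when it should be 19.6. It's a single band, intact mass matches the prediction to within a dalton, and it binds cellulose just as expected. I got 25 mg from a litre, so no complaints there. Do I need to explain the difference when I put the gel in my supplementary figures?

No, it needs no explanation. A difference of 1.4 kDa is about 7%, well within the usual accuracy of SDS-PAGE. Prestained markers give only approximate sizes, and migration also depends on a protein's composition and tag. Your intact mass is much stronger evidence that you have the right protein.

Just label the ladder and put both masses in the legend, for example: "SDS-PAGE of the purified His-tagged module (predicted mass 19.6 kDa, confirmed to within 1 Da by intact mass spectrometry)." Add the gel percentage, stain and amount loaded, and the figure is ready.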